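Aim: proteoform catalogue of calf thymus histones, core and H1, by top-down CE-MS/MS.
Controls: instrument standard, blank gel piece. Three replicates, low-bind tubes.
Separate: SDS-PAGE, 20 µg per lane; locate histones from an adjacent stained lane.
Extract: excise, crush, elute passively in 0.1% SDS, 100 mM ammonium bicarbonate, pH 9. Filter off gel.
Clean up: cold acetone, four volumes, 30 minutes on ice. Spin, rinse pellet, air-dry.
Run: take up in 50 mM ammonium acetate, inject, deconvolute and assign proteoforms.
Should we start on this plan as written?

Histones are small enough that passive elution from crushed gel should recover a useful amount, and 20 µg per lane is a reasonable load for CE-MS. Locating them from an adjacent lane keeps stain out of the sample. Their high isoelectric points might make elution at pH 9 poor, but the SDS should coat and mobilise them. The harder part is getting that detergent off again.

These proteins are unusually rich in lysine and arginine, so dodecyl sulfate binds them by ion pairing as well as through its tail. Acetone removes free SDS well, but a single precipitation and rinse may bring the bound fraction down with the protein. The next solvent is plain ammonium acetate, which has little power to dissolve a dried histone-detergent pellet. Whatever does dissolve could carry enough SDS to alter migration, suppress electrospray and form adducts. I could end up with little or no histone signal from perfectly good gel bands, and recovery could also differ between H1 and the core histones, distorting the catalogue.

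The controls would not warn me in time. The instrument standard never meets SDS, and the blank gel contains no histone to retain it. Three replicates would repeat the same failure, while low-bind tubes address only losses to plastic. Oxidation and acrylamide adducts are real risks for assignment, but they are secondary to getting interpretable spectra at all.

Chloroform-methanol-water precipitation seems the better choice, since it partitions detergent away from the protein and follows with a methanol wash. It also avoids acetone adducts. Its thin protein layer is easy to lose, however, and I cannot assume it will strip histones completely.

I would therefore not start as written. I would substitute that cleanup and take one lane through to CE-MS, alongside histones that never saw the gel. If H1 and all four core classes give clean spectra with comparable mass profiles, I would run the three replicates. If signal is weak or SDS adducts persist, I would abandon the gel and fractionate by reversed-phase HPLC.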